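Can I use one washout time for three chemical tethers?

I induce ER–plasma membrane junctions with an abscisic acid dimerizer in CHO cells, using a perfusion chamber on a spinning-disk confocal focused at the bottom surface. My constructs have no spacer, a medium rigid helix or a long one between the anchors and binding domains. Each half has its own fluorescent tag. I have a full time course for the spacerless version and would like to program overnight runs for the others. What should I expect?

The natural first move is to copy the spacerless timing, assuming that identical chemistry releases identically, or that the shortest tether is the slowest case because its partners are most concentrated. Either assumption will cut your movies short.

With chemical as well as optical dimerizers, longer rigid spacers give junctions that develop faster, become larger, disassemble later and retain more area after washout. Scaling the traces to their peaks will not make them coincide. Your existing construct is probably the quickest to recover, and even that can have a half-time of about an hour.

Here is how I would set it up.

First, calculate a nominal gap for each construct by adding 0.15 nm per helical residue, counting both halves, to the dimerizer's span.

Second, keep dose, exposure and flow constant, and compare cells of similar brightness. More drug mainly increases junction number, whereas more tether increases size and can be mistaken for a spacer effect.

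Third, capture untreated frames, the whole rise and several hours of washout. Let the long construct determine when you stop, and record beyond its apparent plateau.

Fourth, process the plasma membrane tag with top-hat filtering followed by Otsu thresholding. Avoid the ER tag, whose ordinary structures resemble junctions, and reject intracellular spots that predate the drug. Save area fraction, average size and density.

Fifth, fit induction using A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and washout using A(t) = P + (A_peak − P)exp(−k_off·t), with P as a fitted parameter. Quote ln2/k for both, plus the retained share, (P − A₀)/(A_peak − A₀). Do not redose until area has returned to its starting value, A₀.

There is no established conversion from length to half-time, and the mechanism is unsettled, so measure each construct. Junctions remaining in the morning are not necessarily permanent, and the trend is untested for flexible linkers.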